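When can "disabled" be taken to mean zero? A traditional mutation in bacterial RNA polymerase is meant to abolish one binding site for the stress signal ppGpp. It only mildly impairs survival after DNA damage, possibly because some binding persists, and so an important site looks minor. Any inference built on an unmeasured zero inherits whatever activity remains.

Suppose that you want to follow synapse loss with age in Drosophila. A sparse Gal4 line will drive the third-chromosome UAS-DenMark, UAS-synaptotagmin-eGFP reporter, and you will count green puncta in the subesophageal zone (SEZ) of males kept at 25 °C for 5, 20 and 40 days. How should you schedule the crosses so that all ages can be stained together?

Match the parts before drawing up the calendar.

| Part | Bacteria | Flies |
|---|---|---|
| Assumed zero | Mutated site | Reporter in cells lacking Gal4 |
| Possible remainder | ppGpp binding | Green marker expression |
| Mistaken reading | Survival hardly needs the site | Every punctum is your neurons' output |

The match is one of logic, and cannot tell you where background will appear. That comes from limited, qualitative observation: this reporter can stain the SEZ aberrantly with unrelated drivers, probably without needing Gal4. Counts could therefore run high and obscure real loss. Whether the background changes with age is unknown.

Start your crosses 35 and 15 days ahead of those for the youngest group. On each of the three dates, also cross the same reporter stock to flies without Gal4, since an aged control cannot be made at the last minute. Stain and image all groups identically. Count only puncta that follow your neurons' branches in single optical sections and clearly exceed the same location in age-matched controls.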